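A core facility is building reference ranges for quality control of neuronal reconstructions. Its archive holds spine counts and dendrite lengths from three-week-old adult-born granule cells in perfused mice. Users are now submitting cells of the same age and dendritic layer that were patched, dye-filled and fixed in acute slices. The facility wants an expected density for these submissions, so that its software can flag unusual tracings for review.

A spine count reflects both the spines remaining after preparation and the fraction detected. Write measured density as D = T × s × d, where T is density in the animal, s is the change through preparation and d is detection efficiency.

Bright filling improves d, which tempts one to raise the reference value. However, brightness cannot compensate for spines that are gone. Young filled granule cells can yield nearly half as much again less than expected, that is, about 55% of the perfused density, possibly because new spines retract. Spine gains in sliced CA1 concern unpatched neurons of another type and cannot supply s.

For matched cells, T cancels on dividing the two measurements, leaving k = mean filled density / mean perfused density. The expected submission is therefore the archive mean × k. Start with k = 0.56. Support for this value is thin, and 0.4 to 0.75 is plausible even before protocols differ, so measure k in a local pilot.

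If a treatment multiplies T by r and leaves k unchanged, the filled ratio remains r, while the absolute difference shrinks by the factor k. The facility should keep separate reference ranges and compare treatment ratios between preparations.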